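To follow inflammation without removing tissue, researchers record magnetic resonance spectra and watch a peak assigned to myo-inositol, a marker of glial cells. In the mouse's lower spinal cord, that peak probably owes more to glycine, which resonates almost identically. Its growth can be read as a glial response without demonstrating one.

Dairy chemists use chromatography to ask how much whey protein escapes a cross-linking enzyme. The peaks may stay level, or even swell, as unmodified protein is used up, probably because reaction products emerge underneath them. In either field, the instrument adds together everything arriving at one position, and the analyst supplies a single name.

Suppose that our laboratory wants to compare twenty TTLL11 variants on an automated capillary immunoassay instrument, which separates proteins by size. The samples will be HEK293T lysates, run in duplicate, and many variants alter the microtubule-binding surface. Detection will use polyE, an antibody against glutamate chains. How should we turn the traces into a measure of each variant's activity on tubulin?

We too will have a peak with a ready name, tubulin, and a detector that responds to other things. On slab gels of these lysates, polyE reveals an unidentified TTLL11 substrate between α- and β-tubulin, which binding mutants continue to modify. A capillary may well merge all three. As with the whey, a real loss would be partly hidden, and poor enzymes would seem competent.

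Spectroscopists can fit a known glycine spectrum, but we have no standard for our unknown, so we need physical separation. Run wild type, empty vector and binding-defective I594W both in capillaries and on a 10% tubulin-resolving gel at pH 9. In each format, locate α and β with their own antibodies. I594W should lose β signal and retain the middle species. If the capillary resolves that species, integrate β alone and divide by total tubulin. If it doesn't, measure all twenty variants on gels, with the middle band outside the β box.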